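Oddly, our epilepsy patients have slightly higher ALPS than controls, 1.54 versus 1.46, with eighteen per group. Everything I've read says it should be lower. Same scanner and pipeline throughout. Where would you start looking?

I'd start with the confidence interval, because chance is the likeliest explanation. If your standard deviation is a fairly typical 0.18, the difference of 0.08 has a 95% interval of roughly −0.04 to 0.20. That is compatible with no difference, although it argues against a large reduction in your sample. Plot all 36 values to see whether two or three people drive it.

Next, compare the groups themselves. ALPS falls with age and vascular risk, so somewhat older controls could account for the gap. Fit a model with age and sex. Also check whether your patients resemble those in the papers, since a young, well-controlled cohort may differ from one with longstanding drug-resistant epilepsy. If the epilepsy is focal, look at the ipsilateral and contralateral sides separately.

Then inspect the regions on colour FA, blind to group. The same pipeline can sample different tissue when ventricular size or anatomy differs, and drifting into callosal or subcortical fibres running left to right raises Dxx and inflates the index. Correct misplaced regions by one rule for everyone. Compare head motion and tilt between groups as well, and confirm that gradients or tensors were rotated along with the images.

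The most useful quick diagnostic is to split the index into its four diffusivities. Higher Dxx in patients makes me suspect those left-right fibres first. A lower denominator, meaning projection Dyy and association Dzz, suggests a difference in tract structure or placement. High diffusivity in every direction with low FA indicates CSF contamination, which usually lowers the index, so look for that in the controls.

Left-right fibres can also hide in pure blue or green voxels with normal FA, since colour shows only the dominant direction. If Dxx is higher, black out voxels where the ratio of the middle to smallest eigenvalue (λ2/λ3) exceeds about 1.8, checking that this empirical cutoff darkens known crossings. Move regions off those voxels in both groups and report both indices. A shrinking gap suggests crossings but doesn't prove it, because the mask also lowers ALPS by construction.

If those checks are clean, there is nothing to fix. Report the adjusted difference with its interval, and avoid interpreting it as better glymphatic clearance, since ALPS also reflects white matter geometry. Fix your exclusion rules before rerunning anything, so that the expected direction doesn't steer the result. Confirming a difference this size would take about 80 per group for 80% power.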